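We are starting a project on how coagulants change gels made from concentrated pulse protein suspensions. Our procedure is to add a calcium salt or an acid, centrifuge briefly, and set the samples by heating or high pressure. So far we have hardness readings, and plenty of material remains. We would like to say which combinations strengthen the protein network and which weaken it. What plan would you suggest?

Above all, pair every hardness value with a small-strain modulus and a photograph of the sliced gel. Either coagulant can make your suspension slightly solid before processing, allowing bubbles to withstand the centrifuge. They coalesce on heating and contract under pressure. Ranking by hardness alone can therefore penalize heated samples for their holes.

Work in this order.

1. Check the unset suspensions by oscillatory rheometry. When tan δ, the ratio of loss to storage modulus, is less than one, air may remain trapped.
2. Take the pH after adding coagulant. Calcium chloride lowers it, so isolating calcium's own effect requires a pH-matched control.
3. Weigh whatever liquid separates during setting, as a later water-holding test will miss it. With starting protein concentration c and fractional mass loss s, the final concentration is no more than c/(1 − s).
4. Locate the set gels' linear range with a strain sweep. Compare storage modulus, G′, at a single frequency such as 1 rad/s, with a rough plate to stop slipping.
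5. Give identical cores two compressions. Note hardness, and calculate cohesiveness as the second force area divided by the first.
6. Photograph full cross-sections for all combinations. Electron microscopy samples too little of the gel to substitute.
7. Interpret the measurements as a set. Higher G′ and hardness support a stronger network. Lower values of both, with no visible holes, suggest a weaker one. Preserved G′ with growing holes and declining hardness and cohesiveness suggests flaws, which generally affect fracture more than G′.
8. Where holes differ, try deaerating before gently introducing coagulant, and always remix gently after spinning. Nobody should assume this unvalidated control works, so look for fewer holes and restored hardness.

The evidence tying holes to softness is visual and comes from starch-containing concentrates, so coarse aggregation may share the blame. With isolates, calcium can instead strengthen heated gels.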